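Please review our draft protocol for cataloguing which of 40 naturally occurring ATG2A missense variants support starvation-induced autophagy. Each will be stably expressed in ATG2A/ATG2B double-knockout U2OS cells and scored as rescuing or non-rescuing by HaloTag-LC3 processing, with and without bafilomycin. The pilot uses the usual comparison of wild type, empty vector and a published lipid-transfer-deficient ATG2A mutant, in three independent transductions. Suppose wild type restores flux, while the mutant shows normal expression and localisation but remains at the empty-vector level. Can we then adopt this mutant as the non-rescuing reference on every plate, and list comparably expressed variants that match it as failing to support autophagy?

The proposed label claims that a variant, present at adequate levels, cannot restore autophagic flux in cells lacking both ATG2 paralogues. The test is whether anything between transduction and readout could make a functional variant resemble the mutant.

A variant could be poorly transduced, silenced or degraded, but restricting the list to comparably expressed variants removes those explanations. It could also be made in normal amounts and never reach the phagophore. That would be a different defect from impaired lipid transfer, yet still a true failure to support autophagy, and the catalogue makes no claim about mechanism. Overexpression could let a weak variant rescue, but this would qualify the rescuing calls without creating false failures.

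The reporter comes next. Ligand-bound HaloTag resists lysosomal proteolysis, so free HaloTag accumulates as LC3 is delivered and digested. Expressing it as a fraction of total labelled HaloTag largely cancels differences in labelling and loading, and bafilomycin shows whether the processing is lysosomal. Some reporter may reach lysosomes independently of ATG2, but that contribution is already contained in the empty-vector level. Ineffective starvation or an unresponsive cell line is excluded by wild-type rescue.

The remaining concern is whether the mutant marks the true floor. Residual activity would place the reference too high, so that partly functional variants were called failures, while interference with residual flux would place it too low. The pilot addresses both directly, since the mutant matches empty vector across three independent transductions. There is also no endogenous ATG2A or ATG2B for it to inhibit or to be complemented by.

Given the supposed result, there is little risk of misclassification from this reference. The mutant can be adopted on every plate, and comparably expressed variants that match it can be listed as failing to support starvation-induced autophagy in this system. The protocol can go ahead as drafted.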